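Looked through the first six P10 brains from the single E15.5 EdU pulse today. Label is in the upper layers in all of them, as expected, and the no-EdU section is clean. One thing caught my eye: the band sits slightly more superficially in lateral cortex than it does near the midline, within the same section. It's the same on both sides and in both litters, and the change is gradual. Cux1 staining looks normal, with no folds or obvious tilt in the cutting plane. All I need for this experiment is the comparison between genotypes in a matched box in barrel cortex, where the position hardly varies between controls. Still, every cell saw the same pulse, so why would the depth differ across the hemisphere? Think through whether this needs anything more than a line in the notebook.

A line in the notebook is enough, because this is what the normal neurogenic gradient predicts. Lateral cortex runs ahead of medial cortex by roughly a day. At E15.5 it is therefore further through the inside-out sequence and making neurons destined for more superficial positions. The cells all saw the same pulse, but at different local developmental stages.

A gradual, symmetric shift in both litters with normal Cux1 fits that well, and it doesn't affect your genotype comparison in a matched barrel cortex box.

I'd write, "E15.5 EdU band slightly more superficial laterally, bilateral in both litters, consistent with the lateral to medial neurogenic gradient," and carry on with the counts as planned.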